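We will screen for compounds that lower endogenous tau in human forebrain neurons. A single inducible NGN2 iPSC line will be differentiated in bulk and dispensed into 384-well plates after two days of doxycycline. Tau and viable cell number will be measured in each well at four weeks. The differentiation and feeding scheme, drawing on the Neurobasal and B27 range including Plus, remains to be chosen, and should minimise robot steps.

Reviewers often fear that toxic compounds will masquerade as hits, but your viable cell counts answer that. My comment concerns the wish for few steps, which invites using one medium from dispensing onward. A medium that merely sustains older cells can alter the fate of younger ones, because they are still working out their position in the body.

Dispensing into Neurobasal Plus/B27 Plus would give these neurons a posterior bias, even after forebrain patterning. The responsible ingredient is uncertain, with retinoids suspected. Since every well would shift together, plate statistics would raise no alarm, and compounds acting on forebrain-specific pathways could be missed.

Specify two media, even at the cost of an extra reservoir. Dispense in standard Neurobasal with vitamin A-free B27, keep to it for seven days, and then feed with Plus, replacing half every four to five days. Forebrain identity must also be established first, which can be done in flasks without the robot: give six days of 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2 before doxycycline. Release each batch for screening only when spare wells, two weeks after dispensing, show low HOXA1 and approximately 80% staining for FOXG1 and TBR1.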